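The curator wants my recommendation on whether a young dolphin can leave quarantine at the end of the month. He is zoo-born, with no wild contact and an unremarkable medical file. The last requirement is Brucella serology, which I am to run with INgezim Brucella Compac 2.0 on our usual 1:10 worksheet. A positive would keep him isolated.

That 1:10 is a livestock dilution, and it wrongly flags about one in fifteen dolphins like him; 1:5 flags one in four. Nonspecific serum material may be responsible or, less plausibly with his history, traces of real antibody. At 1:20 the reactions cease and culture-positive striped dolphins remain positive, while 1:40 can overlook infection.

I will use 5 µL serum in 95 µL diluent, keep the 40% inhibition cut-off, and record the setting as provisional. If he is negative at 1:20 and still well, I will recommend ending quarantine.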